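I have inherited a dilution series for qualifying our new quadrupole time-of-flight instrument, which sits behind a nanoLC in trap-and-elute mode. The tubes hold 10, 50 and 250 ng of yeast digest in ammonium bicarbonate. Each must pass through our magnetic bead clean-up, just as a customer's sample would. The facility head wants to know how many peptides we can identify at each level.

I need a carrier that works across the series. SDS would distort the curve: SP2 copes with 5% at 250 ng, yet 1% erases roughly three quarters of identifications at 10 ng. I might wrongly blame the instrument. Mixed polyethylene glycol at 0.01–0.1%, added first, can instead outweigh the clean-up losses, given our trap.

My stock will be 2% in water, with equal shares of PEG 200, 400, 600, 3000, 4000 and 8000. I'll combine 0.75 µL with 14.25 µL of digest, then add 6 µL of carboxylate beads (50 µg/µL) and 399 µL of acetonitrile. After five minutes of binding and two on the magnet, I'll discard the liquid, wash twice with acetonitrile and elute twice in 54 µL of 2% acetonitrile. The spun, concentrated, acidified eluate gets 0.001% PEG 20,000.

I can't assume that sparse plant evidence transfers to this setup. I'll first run triplicates at 0, 0.01 and 0.1% against untouched standard, then keep the lowest dose that delivers the whole gain.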